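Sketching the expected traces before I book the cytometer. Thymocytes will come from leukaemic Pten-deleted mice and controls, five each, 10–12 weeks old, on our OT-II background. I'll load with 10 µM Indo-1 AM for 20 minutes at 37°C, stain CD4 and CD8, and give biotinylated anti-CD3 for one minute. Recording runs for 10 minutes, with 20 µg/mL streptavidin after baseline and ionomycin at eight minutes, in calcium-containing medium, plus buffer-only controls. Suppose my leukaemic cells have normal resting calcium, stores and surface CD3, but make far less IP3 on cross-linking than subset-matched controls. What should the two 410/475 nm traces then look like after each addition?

If these traces misled me despite good controls, where would the fault lie? Buffer and ionomycin test handling and dye response, but neither sees the receptor, so I'd look at OT-II. A transgenic receptor can alter thymocyte development and signalling. To change this prediction, though, it would have to offset a large IP3 deficit selectively in the leukaemic cells. Both groups carry it, subsets are matched, surface CD3 and stores are normal, and anti-CD3 bypasses antigen specificity. That leaves little room for such an effect. OT-II might affect how widely the deficit generalises, but less IP3 should still mean less store release and less store-operated entry.

I'd therefore draw overlapping low baselines, with little change from anti-CD3 alone. After streptavidin, the control 410/475 ratio should climb within tens of seconds, peak at roughly one to two minutes and decline towards a raised plateau, more modestly in double-positive than in CD4 single-positive cells. The leukaemic trace should show a much smaller, slower rise with fewer responders, and may be nearly flat. Buffer alone should leave both at baseline. After ionomycin at eight minutes, both should jump to a similarly high ratio, because the ionophore needs no IP3.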